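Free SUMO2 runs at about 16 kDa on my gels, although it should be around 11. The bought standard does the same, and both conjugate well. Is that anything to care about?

No, that's normal. Free SUMO2 is about 11 kDa but routinely runs at 15 to 17 kDa on SDS-PAGE, which is usually put down to its charged, flexible character affecting how it binds SDS and moves through the gel. Your protein matches the bought standard and conjugates well, so carry on using it.

Expect a similar effect in your conjugates, where each SUMO typically adds 15 to 20 kDa to the apparent size, depending on where it is attached. Just use the calculated mass, including any tag, when working out molar concentrations.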